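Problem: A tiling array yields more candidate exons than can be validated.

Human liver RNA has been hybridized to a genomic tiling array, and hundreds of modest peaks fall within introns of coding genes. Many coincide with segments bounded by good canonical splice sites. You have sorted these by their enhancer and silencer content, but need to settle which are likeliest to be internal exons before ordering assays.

Remedy: Re-sort by how much each segment differs from its adjacent introns. Content alone promotes pseudo-exons in uniformly favorable sequence and buries true exons in less favorable regions. A local comparison helps because most pseudo-exons blend into their background. Expect the larger benefit for silencers.

1. Choose enhancer and silencer hexamer lists merged from several sources. SR-protein matrices discriminate poorly.
2. Define boundaries from the splice sites. Set aside terminal exons and those with variable boundaries. Flag exons under 46 nucleotides or introns under 126 as untested.
3. Extract the sense strand and remove three nucleotides from each exon end.
4. Extract 100 nucleotides from each intron, bypassing the 20 just upstream and the 6 just downstream, where splice signals skew composition.
5. Search each piece separately with each list. Mark covered positions once, regardless of overlaps.
6. Divide marked positions by length to obtain De for the exon and Di for both flanks together.
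7. Compute (De − Di) / max(De, Di) per list, entering zero if both fractions are zero.
8. Run known exons and repeat-free pseudo-exons as controls. The former should center around +0.25 for enhancers and −0.4 for silencers, and the latter around zero.
9. Cross-validate thresholds, beginning with enhancer scores over +0.14 and silencer scores under −0.22.
10. Compare candidates overlapping antisense Alu elements with Alu pseudo-exons, because unspliced copies also have exon-like silencer scores.

If you need one ranking, try logistic regression on the two scores and splice-site strength. That combination is untested, so check it against your original sorting method on held-out examples.

Expect to misclassify roughly three in ten when exons and pseudo-exons are equally common. Support comes mainly from ancient human coding exons, and lists partly derived from exons may flatter performance. Keep weak scorers that have good RNA evidence, as young or seldom included exons show less contrast.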